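To learn whether age impairs the weakening of synapses, physiologists stimulate brain slices from adult and aged rats. That ability emerges over hours after cutting, and later in aged tissue, possibly through calcium changes. A deficit seen at four hours can largely vanish by six. An early test thus confuses how soon something responds with whether it can. I thought of this on reading your plan.

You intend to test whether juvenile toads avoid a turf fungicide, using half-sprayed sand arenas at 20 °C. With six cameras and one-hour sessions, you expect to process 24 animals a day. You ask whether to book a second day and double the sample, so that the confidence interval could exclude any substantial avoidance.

All those replicates would share one early window, and repetition cannot reveal what develops after it closes. Your first-hour toad is like the aged slice tested too soon. It can appear neutral toward a product that it clearly avoids over a day, so 48 animals might only make you surer of a misleading 50%.

That interval would say nothing about the strength of later avoidance. Please book four days instead, and record each of 24 toads for 24 hours, with infrared at night. Slices can be tested in a chosen late window, but keep your whole day, since we cannot yet separate elapsed time from time of day. Save labour by scoring every 15 minutes, then test one occupancy value per animal against 50%.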